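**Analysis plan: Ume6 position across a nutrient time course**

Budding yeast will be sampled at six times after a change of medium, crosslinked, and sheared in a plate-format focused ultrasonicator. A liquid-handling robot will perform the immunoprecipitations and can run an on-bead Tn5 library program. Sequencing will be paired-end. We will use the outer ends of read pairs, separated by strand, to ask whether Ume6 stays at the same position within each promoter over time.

**Libraries.** All time points will be sheared to 100–500 bp and prepared by adapter ligation. In crosslinked, sonicated yeast chromatin, tagmentation places many 5′ ends on the wrong side of Ume6 and biases ends toward sequences Tn5 prefers. Automation leaves that chemistry unchanged, and paired reads report the same Tn5-made ends. Ligation retains the sonicated ends that bracket the protein.

**Quality control.** For each sample, we will plot forward and reverse 5′ ends around strong, isolated motifs. A 200 bp window will show strand separation, and a 2 kb window will reveal broad shoulders.

**Positions.** Each strand will be shifted inward by half that sample's forward-to-reverse peak distance, and summits will be taken as sites. Changes over time will be judged against variation between replicates.

**Scope.** The loss of strand separation with tagmentation is established for Ume6, although the resulting error in coordinates is not. We will therefore assume no numerical correction for it. Questions needing near-base resolution will go to ChIP-exo 5.0, and the robot will run ligation for the main series.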